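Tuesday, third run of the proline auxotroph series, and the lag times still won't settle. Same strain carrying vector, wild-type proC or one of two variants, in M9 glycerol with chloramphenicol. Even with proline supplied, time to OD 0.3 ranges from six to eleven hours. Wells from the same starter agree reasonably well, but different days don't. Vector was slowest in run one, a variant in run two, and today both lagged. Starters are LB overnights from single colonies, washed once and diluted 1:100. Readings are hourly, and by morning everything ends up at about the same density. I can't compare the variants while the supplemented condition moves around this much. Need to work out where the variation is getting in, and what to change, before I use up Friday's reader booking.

My best bet is the starters. Wells from one starter agree and the slow construct changes, which points to culture history. In order of likelihood:

1. The overnights differ in time spent in stationary phase, then face an abrupt switch from LB to glycerol. I'll preadapt in M9 glycerol with proline and chloramphenicol, and inoculate from exponential cultures.
2. Diluting 1:100 after a wash gives uneven inocula. Losing half a pellet costs a doubling, over an hour here, so I'll match ODs after washing.
3. Colonies differ in age or condition. I'll streak fresh plates today and use three colonies per construct.

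On Wednesday I'll start the supplemented M9 cultures. Thursday can be a tube pilot with proline, comparing these against LB overnights from the same colonies at matched OD. If only LB scatters, it's the medium history. If both tighten, it was inoculum or colony age. A colony that lags in both needs its plasmid checked, and I'll retransform if that recurs.

I'll subculture Thursday evening, dilute back early Friday, harvest at OD 0.3 to 0.5, wash twice in warm proline-free M9 and start at 0.02, reading every ten minutes. If lag still wanders, I'll compare exponential growth rates, each relative to the same starter with proline.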